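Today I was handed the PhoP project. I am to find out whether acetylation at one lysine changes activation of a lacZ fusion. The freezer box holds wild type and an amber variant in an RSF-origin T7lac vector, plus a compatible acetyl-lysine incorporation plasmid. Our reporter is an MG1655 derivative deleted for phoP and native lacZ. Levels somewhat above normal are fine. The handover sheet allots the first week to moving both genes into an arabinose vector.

A high-copy T7lac plasmid can supply a regulator above its native level, under IPTG control, even in cells with no T7 polymerase. So I may not need that cloning week. Support for this is narrow, and I will let a blot decide for PhoP.

I'll transform the reporter with what we have and space my doses tightly at the bottom: 0, 3, 5, 10 and 15 µM IPTG, then 100 and 1000 µM. At OD600 0.6 I'll collect cells, load equal total protein and probe with anti-PhoP, including the parent strain as my native reference.

The amber variant worries me most. Suppression is inefficient, so using one dose for both could make a shortage look like an effect of acetylation. I'll pick whichever two doses give equal full-length bands, even if they are far apart. Empty vector gets assayed at both, and I won't count uninduced cells as PhoP-free.

If wild type gives no band, or one that never strengthens, I'll build the arabinose constructs.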